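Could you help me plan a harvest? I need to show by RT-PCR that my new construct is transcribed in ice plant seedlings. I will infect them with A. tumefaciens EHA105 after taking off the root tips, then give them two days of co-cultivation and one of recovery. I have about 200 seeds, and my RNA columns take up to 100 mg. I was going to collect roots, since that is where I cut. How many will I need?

Collect cotyledons instead. Your cut is worth making because it raises the transformation rate, but EHA105 expresses mainly in cotyledons, and roots do not stain for GUS. Roots risk a false negative, and whole seedlings probably dilute your transcript.

Infect at three days old, since week-old seedlings respond poorly. Induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone. Give a parallel batch intron-containing GUS, which bacteria cannot splice, ideally with your strain and promoter, and stain those seedlings whole. Do include this check, because the evidence for the pattern is thin, and RT-PCR might detect root expression that staining misses.

Weigh some spare cotyledon pairs and divide your target mass, say 80 mg, by the mass per pair to get the seedlings per pool. Expect roughly three quarters to contribute expressing cotyledons. After recovery, cut, blot and freeze the cotyledons immediately.

Run a plant reference transcript, a no-RT control and a plasmid control. If only the reference amplifies from your cDNA, inspect the stained batch before doubting your construct.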